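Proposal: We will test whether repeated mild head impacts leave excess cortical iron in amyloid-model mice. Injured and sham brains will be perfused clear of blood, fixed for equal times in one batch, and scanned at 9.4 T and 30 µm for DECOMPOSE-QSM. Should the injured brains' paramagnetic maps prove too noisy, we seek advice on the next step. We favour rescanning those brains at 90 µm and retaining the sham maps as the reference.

Review: Unequal fixation is the customary objection to such work, but a single batch with equal times answers it.

My concern is that the fallback measures one group on a coarser scale. When fine structure drops below what an instrument resolves, a fitted separation can redistribute the signal, even as the images look cleaner.

Here the fine structure is the plaques, which are mainly diamagnetic and mostly narrower than the proposed voxel. Probably through their dilution and the undersampling of their fields, coarsening from 30 to 90 µm raises mean paramagnetic susceptibility in fixed cortex while reducing diamagnetic magnitude. The two do not fade together. The fallback would therefore deliver your predicted iron excess even if the impacts did nothing.

Please try denoising the complex data first, and drop late echoes in both groups, keeping roughly 3–15 ms. If you still need larger voxels, crop k-space for injured and sham brains alike to 45, 60 and 90 µm without changing the field of view. Redo unwrapping, background removal, per-echo inversion and decomposition each time, with kernels fixed in physical units. Plot both components against voxel size, and test injured against sham only at the same resolution.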